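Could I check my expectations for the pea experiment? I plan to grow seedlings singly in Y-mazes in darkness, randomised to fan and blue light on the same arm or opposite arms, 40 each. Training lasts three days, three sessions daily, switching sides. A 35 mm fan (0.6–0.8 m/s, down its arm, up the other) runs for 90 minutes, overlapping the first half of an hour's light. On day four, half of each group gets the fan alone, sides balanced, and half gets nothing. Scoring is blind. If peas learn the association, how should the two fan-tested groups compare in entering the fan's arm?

Learning would make the fan a signal of where light will appear. Seedlings trained with both on the same arm should approach it, while those trained with them on opposite arms should grow into the other arm.

Airflow could also steer shoots directly, through bending or drying. Since air travels down one arm and up the other, both arms are ventilated, but its direction could still create a preference. Both tested groups, however, receive the same airflow during training and testing. A built-in attraction or aversion would shift both in the same direction, whereas learning separates them. To conceal learning, it would have to drive nearly every shoot into one arm, which is unlikely for a gentle breeze of 0.6–0.8 m/s. It could move both groups away from 50%, so the comparison between them is more informative than testing either against chance.

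Residual phototropism is the other concern, since shoots may continue towards the arm that was last lit. The seedlings given nothing on day four measure this tendency. Provided that balancing sides includes placing the test fan equally often on the last-lit and last-dark arms within each group, it favours neither group. A strong tendency could narrow the gap, because the learned cue must overcome it in half the plants, but it would not reverse the gap.

If peas learn the association, the same-arm group should therefore enter the fan's arm more often than the opposite-arm group, most simply with a majority in the first and a minority in the second. An illustrative result would be 14 of 20 against 6 of 20. With only 20 fan-tested plants per group, a gap of roughly 35–40 percentage points is needed to be convincing, so weak learning could go undetected, but the expected direction holds.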